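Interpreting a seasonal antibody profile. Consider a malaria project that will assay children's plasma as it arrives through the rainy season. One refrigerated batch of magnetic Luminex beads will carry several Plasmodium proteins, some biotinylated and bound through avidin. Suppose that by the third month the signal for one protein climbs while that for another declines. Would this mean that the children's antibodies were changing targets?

The beads age in step with the season. With HIV or SIV antigens, particularly biotinylated ones, weeks at 4°C can move signals either way, so check that risk for these proteins. Couple another batch, immediately freeze single-use aliquots at −80°C in PBS with BSA, Tween-20 and azide, and refrigerate the remainder. Compare them using freshly thawed control serum after 24 hours, to detect freezing damage, and after four to six weeks beside fresh beads, to see whether either moved. If refrigeration shifts the readings, retest early and late plasma together on fresh beads.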